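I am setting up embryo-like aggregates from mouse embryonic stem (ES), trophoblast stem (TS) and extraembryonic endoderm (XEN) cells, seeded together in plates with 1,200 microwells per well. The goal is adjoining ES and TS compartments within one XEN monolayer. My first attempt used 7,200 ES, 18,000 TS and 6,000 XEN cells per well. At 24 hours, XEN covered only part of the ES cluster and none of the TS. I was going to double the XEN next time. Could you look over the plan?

Keep your present dose and follow it to day 3. Dividing by 1,200 gives six ES, fifteen TS and five XEN cells per microwell, a good starting mix. A partial XEN patch on ES is normal on day 1.

That bare surface is where TS attaches. XEN adheres to ES more strongly than TS does, so the arrangement you want depends on XEN being too scarce to cover ES during sorting. Doubling to ten can seal ES off and strand TS outside. Cells lose mobility within about a day, making later correction unlikely.

1. Leave ES and TS unchanged, and seed 4,800, 6,000, 8,400 and 12,000 XEN cells per well.
2. Stain all three lineages on days 1 and 3. Treat complete early enclosure of ES as a warning.
3. Score direct ES–TS contact, and whether XEN surrounds both compartments or only ES.
4. Choose a dose that retains contact and covers both by day 3.

Random loading will give mixed outcomes at every dose. Experience also varies among labs, so confirm the pattern yourself, and repeat the series if ES number or cell size changes.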